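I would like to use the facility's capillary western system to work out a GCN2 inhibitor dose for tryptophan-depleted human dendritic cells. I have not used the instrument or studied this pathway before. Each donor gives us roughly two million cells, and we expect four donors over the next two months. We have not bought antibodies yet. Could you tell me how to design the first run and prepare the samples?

Use the first run to validate antibodies and lysate loading, then titrate the inhibitor on the other three donors. I would make ATF4 the main readout, because it rises downstream of GCN2 and usually changes more clearly than phospho-eIF2α, the direct product.

1. Order antibodies against ATF4, eIF2α phospho-Ser51 and total eIF2α, plus GCN2 phospho-Thr899 and total GCN2 to confirm activation, favouring those in Bio-Techne's Simple Western antibody database. Confirm consumables with us first: you will need 12 to 230 kDa separation for ATF4 and eIF2α, preferably 66 to 440 kDa for GCN2, and matching detection and total protein reagents.

2. Split the first donor between complete medium, tryptophan-free medium, tryptophan-free medium with a high inhibitor dose, and 300 nM thapsigargin as an ATF4 positive control. Use dialysed serum, since ordinary serum supplies tryptophan. Pretreat with inhibitor for one hour, wash twice, and incubate for six hours with inhibitor present and DMSO matched.

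3. Wash in cold PBS and lyse each 500,000 cells in about 30 µL of RIPA with protease and phosphatase inhibitors. Clear, measure protein by BCA, and freeze small aliquots at −80 °C.

4. Test 0.25 and 1 mg/mL lysate against antibody at 1:25 and 1:100, looking for a clean peak that scales with loading. Mix four parts sample with one part 5× master mix, heat at 95 °C for five minutes, and load 3 µL. A standard run takes 24 samples plus ladder, so leave room for a control without primary antibody.

5. Give each remaining donor eight conditions of 250,000 cells, halving the lysis volume: fed, depleted, and depleted with six doses. For GCN2iB, try 0.03, 0.1, 0.3, 1, 3 and 10 µM. Low doses can paradoxically activate GCN2. For the last donor, swap two doses for fed cells given your best candidate doses, to catch drug-induced stress.

Choose the lowest dose that returns ATF4, normalised to total protein, to near fed levels across donors without reducing viability or raising phospho-eIF2α in fed cells. If you use A-92 (GCN2-IN-1), don't raise the dose to clear Thr899, which can persist when eIF2α phosphorylation is already blocked. This varies between systems, so check both in your cells. If you have THP-1 cells, optimise the antibodies on those to save a donor. If ATF4 is too faint, qPCR for CHAC1 and ASNS needs fewer cells.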